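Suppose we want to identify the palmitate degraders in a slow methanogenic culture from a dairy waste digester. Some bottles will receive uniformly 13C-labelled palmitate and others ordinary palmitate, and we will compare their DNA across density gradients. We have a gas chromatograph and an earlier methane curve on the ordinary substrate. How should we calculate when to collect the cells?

Labelled DNA accumulates as cells grow on labelled carbon, and methane tracks substrate conversion. Define net methane as M = bottle methane − mean substrate-free methane.

During exponential growth, M ≈ A exp[k(t − L)], where t is time, L is the lag, k is the growth rate and A is a constant. If two treatments share A and k, equal M requires equal t − L. Their harvest dates must therefore differ by the difference between their lags.

The earlier curve supplies only the unlabelled lag. Methanogenic enrichments can start many weeks later on uniformly 13C-labelled hexadecane, for unknown reasons, even though ordinary carbon isotope effects are small. With palmitate this is a risk to check, because a shared date could catch labelled cells before they have made enough DNA.

Inoculate at least three bottles per treatment, including substrate-free controls, from one culture. Allow labelled spares and extra months. Measure every one to two weeks and plot ln M against time, where exponential growth appears as a rising straight line. Harvest active bottles on that stretch of their own curve, sharing a date only if the curves coincide.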